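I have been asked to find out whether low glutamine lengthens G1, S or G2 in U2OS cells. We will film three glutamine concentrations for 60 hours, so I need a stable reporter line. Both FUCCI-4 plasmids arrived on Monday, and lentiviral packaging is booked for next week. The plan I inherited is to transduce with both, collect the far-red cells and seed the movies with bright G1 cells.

That far-red signal is H1-Maroon1, a linker histone fusion whose stable expression can impair U2OS proliferation. Sorting for it could give me slow cells before I withdraw any glutamine. It reports chromosome condensation, which I don't need, since Cdt1, SLBP and Geminin already separate my three phases.

So cloning has to come before packaging. I'll check the SLBP plasmid map, cut out H1-Maroon1 with EcoRI, gel-purify and religate the backbone, and sequence the junction. The remaining colors all oscillate, so I'll add neomycin resistance to that vector and hygromycin resistance to the other, then select with both drugs.

The bright G1 gate must change too. Geminin-low cells with the most Cdt1 and SLBP are often quiescent or senescent, and I could mistake them for starved cells. I'll take those with modest Cdt1 and moderate SLBP instead.

The evidence against the fusion is limited, and I don't know how large the slowdown is. Before filming, I'll compare my line's growth with parental U2OS in full medium.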